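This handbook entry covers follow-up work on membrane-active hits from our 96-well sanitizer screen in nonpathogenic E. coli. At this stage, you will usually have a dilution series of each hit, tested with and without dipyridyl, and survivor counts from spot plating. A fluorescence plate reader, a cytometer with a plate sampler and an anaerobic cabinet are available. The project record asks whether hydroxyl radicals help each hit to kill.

1. Cross solvent and each hit concentration with 0, 250 and 500 µM 2,2′-dipyridyl, using at least three independent cultures. The combination wells matter most. Dipyridyl can be harmless alone yet increase the radical signal, DNA damage and killing caused by a hit. Neither chelator-only wells nor rescue from another stress can exclude this.

2. Prepare every condition with and without hydroxyphenyl fluorescein (HPF). Dye-free wells reveal background fluorescence. Read them on the cytometer, because whole-well fluorescence also depends on cell number. Remember that HPF is not fully specific for hydroxyl radicals.

3. Spot-plate every condition at the same time point to obtain colony-forming units (CFU). Calculate log10(CFU without hit / CFU with hit) within each chelator dose, so that effects of dipyridyl alone are not credited to the hit.

4. Examine HPF in the combination wells before interpreting survival. If signal and killing both decline, radicals may contribute. If the signal reaches baseline and killing continues, they are probably not required. If the signal holds or climbs, enter "inconclusive", because suppression has not been shown. Extra killing indicates an interaction with the chelator. Unchanged killing might hide protection balanced by harm, although that possibility is only an inference.

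5. Compare killing and HPF on chelator-free plates in air and in the cabinet, even when dipyridyl protects. This tests the question without the chelator's side effects. Use anaerobic starters, oxygen-purged medium and plates equilibrated in the cabinet, and confirm that an obligate aerobe cannot grow. Undiminished killing means reactive oxygen is not required, though it could contribute in air.

6. If you have only unchanged counts, record that suppression was unverified and the role of radicals remains open. This keeps others from treating the entry as a negative result.

7. Repeat these checks for every hit. Evidence for the harmful interaction is narrow, its frequency is unknown, and dipyridyl protects against several other membrane-active compounds.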